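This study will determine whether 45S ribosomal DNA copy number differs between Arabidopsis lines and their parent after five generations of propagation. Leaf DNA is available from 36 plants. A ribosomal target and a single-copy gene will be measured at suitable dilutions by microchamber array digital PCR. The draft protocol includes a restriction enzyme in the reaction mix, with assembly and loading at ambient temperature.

Digital PCR counts separate molecules, so repeats that remain joined register only once. Adding an enzyme does not guarantee their separation. HindIII-HF and BamHI-HF can be nearly inactive at ambient temperature in QX200 EvaGreen Supermix. Whether our formulation behaves similarly is unknown, so digestion will be qualified before any plants are compared.

The enzyme must cut every repeat unit and neither amplicon. Test reactions of 22 µL will contain our mix at 1×, 5.5 U of enzyme and approximately 140 ng of DNA. After 15 minutes at either ambient temperature or 37 °C, they will undergo agarose electrophoresis alongside undigested DNA and a digest in the manufacturer's buffer.

A condition will pass if its smear resembles the digested control, it adds no positives to blanks, and its copy estimate agrees with predigested DNA. That incubation will precede all loading. If none passes, samples will be digested separately and diluted.

Copies per haploid genome will then be calculated as the dilution-corrected ratio of ribosomal to reference concentration and compared between each line and the parent.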